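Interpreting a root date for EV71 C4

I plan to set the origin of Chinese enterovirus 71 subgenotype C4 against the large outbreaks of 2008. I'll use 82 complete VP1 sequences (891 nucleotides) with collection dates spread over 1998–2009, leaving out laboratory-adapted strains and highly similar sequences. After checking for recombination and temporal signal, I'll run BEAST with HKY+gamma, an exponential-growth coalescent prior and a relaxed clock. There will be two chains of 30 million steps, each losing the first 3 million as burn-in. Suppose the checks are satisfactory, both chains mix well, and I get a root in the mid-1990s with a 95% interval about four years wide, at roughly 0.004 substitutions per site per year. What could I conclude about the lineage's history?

The tree prior deserves a look, because an unsuitable population history can pull on both the rate and the root date. Dropping highly similar sequences adds to this by removing recent coalescences, which can mimic growth. However, eleven years of sampling at your rate gives roughly 40 substitutions along a lineage, and your earliest sequences sit only a few years from the root. With good temporal signal, I would expect another prior to move the date by roughly a year or so, which a constant-size or skyline run would show. Bringing it near 2008 is impossible, since the root must precede your 1998 samples.

The other limit is what the root represents. It is the common ancestor of the viruses you sampled, so earlier lineages that died out or went unsampled are invisible, and an introduction into China need not coincide with it.

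You could conclude that the sampled Chinese C4 viruses share an ancestor in the mid-1990s, within your four-year interval, and that VP1 has evolved at a rate typical of enteroviruses. The lineage had therefore been circulating and diversifying for more than a decade before the 2008 outbreaks. The date alone does not tell you where it arose or why those outbreaks became so large.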